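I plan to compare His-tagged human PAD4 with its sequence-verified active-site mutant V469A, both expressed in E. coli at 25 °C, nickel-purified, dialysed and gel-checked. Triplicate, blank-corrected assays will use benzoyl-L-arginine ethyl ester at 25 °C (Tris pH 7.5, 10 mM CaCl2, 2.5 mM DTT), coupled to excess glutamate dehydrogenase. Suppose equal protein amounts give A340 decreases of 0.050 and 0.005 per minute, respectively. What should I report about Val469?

I first wonder what else could move A340. Ammonium carried in with the dehydrogenase, or spontaneous NADH decay, could matter beside a slope of 0.005 per minute. But blank correction removes shared background, and contaminating ammonium is consumed early. The rates correspond to about 8 and 0.8 µM per minute in a 1 cm path, both measurable with excess coupling enzyme.

Then I consider nickel leaching from the column, since PAD4 depends on a catalytic cysteine. To create this difference, it would have to disable about 90% of the mutant selectively. After matched purification and dialysis, with DTT present, that seems unlikely. The tag, Tris and activating calcium are also common to both.

Finally, a gel shows purity and amount but not folding. Some mutant could be misfolded, although valine lines the substrate channel, so shortening it readily explains poorer substrate positioning.

I would report that V469A retains about 10% of wild-type specific activity on benzoyl-L-arginine ethyl ester under these conditions, so Val469 is important for efficient deimination but not essential. I would leave open whether binding, turnover or stability is affected until I had substrate titrations and a folding check.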